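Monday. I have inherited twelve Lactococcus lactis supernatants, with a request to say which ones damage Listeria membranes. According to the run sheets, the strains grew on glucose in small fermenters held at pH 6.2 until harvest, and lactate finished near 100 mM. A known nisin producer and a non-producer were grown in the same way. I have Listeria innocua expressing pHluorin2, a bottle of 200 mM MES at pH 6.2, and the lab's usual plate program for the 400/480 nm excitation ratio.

Is there any reason to distrust the ratio here? The case I know about is supernatant that has soured to around pH 4–4.5 with plenty of lactate. That can dim the sensor and wipe out its two excitation peaks even after mixing with MES, so that both positive and negative calls become unreliable. Such samples need neutralizing, and a reading at 440 nm to show that the trough survived.

These fermenters were held at 6.2 through harvest, though. Sample and buffer already have the same pH, so mixing them cannot acidify the wells. The lactate figure does not worry me either, since its killing effect at this concentration depends on low pH. I have nothing to adjust and will run the usual program.

1. I will suspend the sensor cells in the MES and mix them 1:1 with each supernatant as supplied, in replicate wells.
2. On the same plate, I will put sterile medium as the intact reference and 10 µg/mL nisin as the fully permeabilized reference, along with the producer and non-producer samples.
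3. After 30 minutes, I will read emission at 520 nm, exciting at 400 and 480 nm, and take R = F400/F480. Leaky cells equilibrate with the mildly acidic buffer, so their R falls.
4. Provided that the references separate clearly, I will calculate percent intact as 100 × (R − Rnisin)/(Rmedium − Rnisin).
5. I will call anything at or below 50% a hit and repeat it with fresh supernatant.
6. In case a strain inhibits growth without causing leaks, I will add an equal volume of rich broth afterward and compare the four-hour rise in absorbance at 600 nm with untreated and antibiotic wells.

My report will treat low ratios as membrane damage. Ratios matching the medium will go down as no damage detected with this sensor, at this dose and under these growth conditions.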